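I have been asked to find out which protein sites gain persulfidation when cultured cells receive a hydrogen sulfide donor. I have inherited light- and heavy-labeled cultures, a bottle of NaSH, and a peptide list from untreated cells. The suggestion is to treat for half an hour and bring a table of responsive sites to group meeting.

My biggest risk is that there will be no increase to map. Sulfide cannot directly modify reduced thiols, and in cells such as HEK293, half an hour at 200 μM can leave nearly every site unchanged while polysulfide or hours of GYY4137 raises most. Still, other labs see total persulfidation rise in other cells after 1 to 24 hours of sulfide salt. The reason for that difference is untested, so I have to check our own system.

I will pilot vehicle, NaSH, and 200 μM Na₂S₄ for 30 minutes, and keep that polysulfide control in later runs. If we just want susceptible sites, it becomes the main treatment. If we care about sulfide itself, I will vary dose and duration in cells, since purified proteins can mislead.

At the bench, I will quench with trichloroacetic acid, label with iodoacetyl-biotin under denaturing conditions, mix light and heavy samples, digest, and capture on streptavidin. TCEP will release the disulfide-linked persulfide peptides and leave ordinary thiol peptides bound. Then I will alkylate with iodoacetamide. To check for disulfide-linked false positives, I will count bead-retained peptides carrying both labels, expecting about 1-2%.

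Each ratio gets divided by the median ratio of non-cysteine peptides in the unenriched input, so I must save some. Centering the eluate would erase a broad response. Eluted peptides without cysteine get discarded.

I need four replicates with label swaps and quantification in three. A hit must rise at least 1.3-fold with p ≤ 0.05 in a one-sample t-test of log ratios. I will distrust scattered hits that fail multiple-testing correction.

If only polysulfide shifts, I will report no detectable sulfide induction and measure total persulfidation in identically treated cells. Rare sites or other effects could still escape me. If nothing shifts, I will troubleshoot reagents, enrichment, and normalization.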